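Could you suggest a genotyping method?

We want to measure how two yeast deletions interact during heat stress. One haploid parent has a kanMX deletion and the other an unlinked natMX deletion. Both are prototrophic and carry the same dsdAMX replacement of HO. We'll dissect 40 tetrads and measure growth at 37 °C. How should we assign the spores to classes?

The usual fear with random spores is stray diploids, but dissecting tetrads largely removes that.

Your cross does resemble a troublesome kind, where a growth test stands in for genotype and wrong assignments blur the differences between classes. D-serine scoring of dsdAMX can, for unknown reasons, be much less accurate than antibiotic scoring, which weakens estimated interactions even when controls and ratios look fine.

For that to happen, though, the marker must segregate, so that there is a call to get wrong. Both your parents have the same cassette at HO. Every spore inherits it, and no class depends on D-serine growth.

Score the cross in the ordinary way. Replica-plate onto G418 and nourseothricin alongside the parents, look for 2:2 segregation of each resistance, and sort the spores into four classes. You need neither D-serine plates nor PCR at HO.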